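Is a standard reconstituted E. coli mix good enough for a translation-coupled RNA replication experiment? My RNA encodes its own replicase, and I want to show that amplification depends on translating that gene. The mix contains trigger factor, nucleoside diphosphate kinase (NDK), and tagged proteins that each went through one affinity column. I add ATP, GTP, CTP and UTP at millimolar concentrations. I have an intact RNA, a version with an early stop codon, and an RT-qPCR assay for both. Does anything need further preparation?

Your standard mix is suitable. Extra preparation becomes necessary when CTP has to come from CDP through newly translated NDK. Host NDK in the stocks then does the gene's job and hides the dependence. Trigger factor can retain that activity even after stringent repurification, so in that situation you would omit it, give the other tagged proteins two affinity passes and wash the ribosomes with salt and detergent.

You supply CTP directly, and the gene you are testing encodes the replicase. NDK cannot substitute for a replicase, so a little extra changes nothing about your interpretation. Extensive cleaning could also reduce the translation you need. Go ahead as follows.

1. Prepare one master mix with your usual components, including trigger factor, NDK and all four triphosphates. This gives every tube the same translation capacity.

2. Check both RNAs for integrity and adjust them to the same concentration, since unequal inputs complicate the comparison.

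3. Set up replicate reactions with intact RNA, stop-codon RNA and no RNA. Keep the two templates in separate tubes, because replicase made from one could copy the other.

4. Add a further set with intact RNA and a translation inhibitor such as chloramphenicol. This tests the need for translation without changing the template.

5. Take a sample immediately, incubate at your usual temperature and sample at several later times. Stop every sample in the same way.

6. Run RT-qPCR with a standard curve, keeping samples within its range. Calculate fold amplification as copies at each time divided by copies at time zero.

7. Compare the time courses. Amplification of intact RNA, with little or none in the stop-codon and inhibited reactions, supports dependence on translation of the gene. To check that the mutant RNA can still be copied, supply replicase to it in a separate tube.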